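Anyone seeding cells on printed spots of gene-delivery vector would assume that a rinse makes the experiment cleaner. It can instead increase contamination between spots, possibly by shifting vector or barely attached cells. More generally, a deposit that stays put during preparation may not withstand the next force applied.

Worked case.

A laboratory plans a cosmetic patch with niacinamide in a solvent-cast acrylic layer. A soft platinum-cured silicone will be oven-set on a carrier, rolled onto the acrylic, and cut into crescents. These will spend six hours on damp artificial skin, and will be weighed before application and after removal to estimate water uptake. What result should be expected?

The weighing assumes that a layer attached by pressure alone returns with the patch, but a pulled stack separates wherever it is weakest. Here the silicone is the deposit, and peeling replaces rinsing as the disturbance. Any gel left behind subtracts from the final mass, making uptake look low or even negative. Such separation is known for one silicone and acrylic pair, so it should be suspected and checked in this one.

A rinse can be omitted, whereas a patch must come off, so the remedy is a better bond. Spread the silicone uncured on the acrylic and heat it there, where it probably anchors while liquid. Begin with residual solvent under 1%, a coat of 15–20 mg/cm² and 10 minutes at 100 °C; a 10 mg/cm² coat may not cure reliably. Because a new ingredient could inhibit the catalyst, peel trial crescents and check for smearing or transfer before collecting weights.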